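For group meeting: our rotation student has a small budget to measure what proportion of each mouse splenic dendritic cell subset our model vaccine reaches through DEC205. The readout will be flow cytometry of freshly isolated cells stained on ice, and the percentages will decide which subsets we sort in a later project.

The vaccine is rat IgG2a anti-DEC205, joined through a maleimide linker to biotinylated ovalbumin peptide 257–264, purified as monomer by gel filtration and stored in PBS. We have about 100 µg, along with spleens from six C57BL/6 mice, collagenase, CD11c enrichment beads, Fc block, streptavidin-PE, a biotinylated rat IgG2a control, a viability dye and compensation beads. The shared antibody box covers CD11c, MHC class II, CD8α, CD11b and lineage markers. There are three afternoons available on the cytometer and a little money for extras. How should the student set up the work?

We have plenty of vaccine. Staining at 5 µg/mL in 100 µL uses half a microgram, so a titration and six spleens should take under a fifth of our stock. Each spleen should yield several hundred thousand dendritic cells, perhaps a fifth of them CD8α-positive, so counting error will be small too.

Could the label mislead us? Maleimide adducts can transfer their cargo to other thiols, but PBS offers none, and half an hour on ice allows little exchange. Free peptide could load onto H-2Kb, but gel filtration should have removed it. Endogenous biotin is largely inside cells, beyond streptavidin's reach once we exclude dead ones, and streptavidin will not see a rat Fc block.

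The closer contest is between weak binding and background. CD8α-positive cells should stain perhaps ten times above the control or more, while CD11b-positive cells may shift only twofold. Our control could easily carry several times as many biotins per antibody as the vaccine, and it lacks the rather hydrophobic peptide, so its background could be off by twofold in either direction. That would hardly affect the bright subset, but it could move the dim one from nearly negative to substantially positive and change what we sort. We cannot tell whether the mismatch is that large without measuring the vaccine's own background.

We will spend the spare money on unlabeled anti-DEC205 of the same clone and preincubate one aliquot per spleen with a twentyfold excess before adding vaccine. The student can titrate on one spleen the first afternoon and run the other five individually over the remaining two, with the usual digestion, enrichment, Fc block and subset panel. For each subset, we will report the percentage above its blocked sample alongside the median PE shift, reading a small, blockable shift of the whole population as weak binding throughout.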